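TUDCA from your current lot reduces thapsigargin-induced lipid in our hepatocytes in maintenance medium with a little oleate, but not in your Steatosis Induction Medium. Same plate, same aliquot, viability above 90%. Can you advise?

The likeliest explanation is that the induction medium supplies enough fatty acid to mask the rescue, which a high palmitate load can do completely, even in healthy cells. With a little oleate, much of the extra lipid depends on thapsigargin, so TUDCA can reduce it. With a heavy fat load, cells make triglyceride directly from that supply, which TUDCA would not be expected to prevent. Your same-plate result shows that the TUDCA is active, so a replacement lot is unlikely to help.

To check this, run both media with vehicle, TUDCA alone, thapsigargin alone and the two together, in triplicate with matched solvent. Judge rescue against the lipid that thapsigargin adds in each medium. If it adds little, there is little to remove. Collect parallel wells at four to six hours for CHOP and spliced XBP1. A fall in these markers without a fall in lipid means TUDCA is still relieving stress.

If the markers fall only in maintenance medium, the induction medium may be adding stress, particularly if it contains palmitate, or its albumin may be binding some of the TUDCA. Adding the same amount of fatty-acid-free BSA to maintenance medium helps test binding, although albumin can also bind thapsigargin, so check that induction holds. Then try TUDCA at 0.25, 0.5 and 1 mM, starting two hours beforehand and keeping it present, or lower the thapsigargin about threefold. If you measure lipid by imaging, also check for saturated pixels, which can hide a real reduction in heavily loaded wells.

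For studying stress-driven steatosis, I would keep your working oleate condition, adding 0, 50, 100 and 200 micromolar palmitate to find where rescue fades in your cells. If you need the induction medium, dilute it 1:2, 1:4 and 1:8 in maintenance medium, run the same four groups, and choose the most dilute at which thapsigargin still clearly adds lipid. At heavier loads, thapsigargin can add more lipid yet TUDCA may remove none. At full strength, combined DGAT1 and DGAT2 inhibitors are a better positive control for lipid lowering, because they block triglyceride synthesis directly.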